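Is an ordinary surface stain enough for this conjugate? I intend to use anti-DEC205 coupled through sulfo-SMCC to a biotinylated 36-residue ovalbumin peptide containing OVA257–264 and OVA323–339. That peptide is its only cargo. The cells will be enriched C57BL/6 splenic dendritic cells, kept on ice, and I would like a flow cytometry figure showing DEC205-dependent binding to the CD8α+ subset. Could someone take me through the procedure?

Yes, an ordinary stain will do.

Trouble arises when anti-DEC205 is coupled to just the minimal epitope, OVA257–264. That peptide binds mouse dendritic cells itself, even in the cold, so CD8α− cells pick up signal and excess antibody blocks only part of the staining. Attached phosphorothioate CpG 1668 causes off-target binding by a separate route. Such conjugates call for peptide and oligonucleotide competitions to sort out the signal.

You have the 36-residue peptide and nothing else. Although it contains the minimal epitope, it adds no DEC205-independent binding on these cells, so proceed as follows.

1. Suspend the enriched cells in cold staining buffer, apply your usual Fc receptor block and divide them equally among tubes.
2. Set up the conjugate, an isotype bearing the same peptide, a streptavidin-only control and a receptor-blocked sample, along with your compensation controls.
3. Give the blocked sample 100 µg/ml unlabelled anti-DEC205 for 15 minutes on ice, and leave it in during staining.
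4. Add conjugate or isotype to the appropriate tubes at 30 nM, which is about 4.5 µg/ml in terms of IgG. Incubate on ice for about 30 minutes.
5. Wash twice in cold buffer. Add fluorescent streptavidin with antibodies to CD11c and CD8α, and leave on ice in the dark for about 20 minutes.
6. Wash again, add a viability dye and acquire all tubes with the same settings.
7. Gate live, single CD11c-high cells, split them by CD8α and report the median streptavidin fluorescence for each subset.

Expect staining mainly on CD8α+ cells, with the isotype and blocked samples at background. There is no reason to change the linker or build a fusion protein for this figure. Use the conjugate you have, and report its staining as DEC205-dependent binding.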